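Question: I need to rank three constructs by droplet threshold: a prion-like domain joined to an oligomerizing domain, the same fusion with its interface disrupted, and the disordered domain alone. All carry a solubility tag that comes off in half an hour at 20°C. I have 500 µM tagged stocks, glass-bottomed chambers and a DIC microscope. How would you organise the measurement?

Best answer: Two of your three samples are built to interact poorly, so they may differ from the first in speed as well as in final outcome. Whenever that is so, a schedule that suits the quickest makes the others look incapable. Cancer vaccine screens have this problem: T cells against a tumor antigen can build for weeks after the response to the carrier peaks, so testing at that peak discards good candidates.

Your pace-setter is the intact fusion. Image when it is ready, and you'll overestimate the other two thresholds and give oligomerization too much credit.

Weak constructs of this kind can sit fully cleaved and clear for 10–12 hours before forming droplets, probably because nucleation is slow. A clear well at two hours may therefore be above threshold. Take their dilution series up to at least 300 µM, add protease, and seal immediately against evaporation. Hold at 20°C and score all three together after at least 12 hours. Check for further change at 24 hours, and report apparent thresholds with the incubation time.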